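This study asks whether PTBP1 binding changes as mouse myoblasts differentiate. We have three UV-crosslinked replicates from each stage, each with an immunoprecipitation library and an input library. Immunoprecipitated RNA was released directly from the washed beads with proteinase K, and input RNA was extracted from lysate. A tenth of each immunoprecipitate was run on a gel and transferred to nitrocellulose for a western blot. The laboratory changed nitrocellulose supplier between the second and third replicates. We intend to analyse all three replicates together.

A change of nitrocellulose matters when RNA is imaged on the membrane or recovered from it. Depending on the product, non-crosslinked sample RNA can stay on the sheet and contribute a little under a tenth of the signal, occasionally a fifth or more. Membranes can also carry RNA of their own, and one that carries less may retain more from the sample. Although retention generally has little effect on input-normalized eCLIP enrichment, a supplier change in such a protocol warrants running crosslinked and non-crosslinked samples on both products.

In this study, library RNA came straight from beads or lysate. The only material to touch nitrocellulose was the western aliquot, which was probed for protein and never sequenced. Neither membrane could have contributed RNA to a library, so no membrane comparison is needed and the standard analysis will proceed.

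1. We will confirm on the western blots that PTBP1 was recovered in every immunoprecipitation.
2. We will trim adapters, align reads to the mouse genome and remove PCR duplicates, counting repetitive RNA families separately.
3. We will call peaks in each replicate and calculate fold-enrichment as the fraction of immunoprecipitation reads in a peak divided by the fraction of paired input reads there.
4. We will check agreement among replicates within each stage and merge the reproducible peaks from both stages into one set.
5. We will test for a change in enrichment with a count model that includes replicate, stage, library type and the interaction of stage with library type. The interaction separates changes in binding from changes in transcript abundance.
6. We will report effect sizes for peaks that pass a 5% false discovery rate.

All three replicates will enter the analysis on equal terms. The two suppliers will be listed in the western blot methods.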